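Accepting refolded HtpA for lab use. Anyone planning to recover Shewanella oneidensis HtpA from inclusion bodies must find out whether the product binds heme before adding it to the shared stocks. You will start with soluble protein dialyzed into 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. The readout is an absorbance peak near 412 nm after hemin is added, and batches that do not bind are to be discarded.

1. Allow a full day. Purified HtpA's peak takes over four hours to appear without reductant, so an immediate scan would condemn good protein.
2. Mix protein and fresh hemin, 10 µM each, with and without 5 mM dithiothreitol, which speeds and strengthens HtpA's signal.
3. Start hemin-only and protein-only controls for both conditions simultaneously, because backgrounds can drift.
4. Keep everything dark at 20 °C. Scan initially, at 30 minutes and hourly for six hours, since dithiothreitol may not erase the delay.
5. Subtract buffer, then both age-matched controls, to isolate binding. Judge the batch only after this series.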